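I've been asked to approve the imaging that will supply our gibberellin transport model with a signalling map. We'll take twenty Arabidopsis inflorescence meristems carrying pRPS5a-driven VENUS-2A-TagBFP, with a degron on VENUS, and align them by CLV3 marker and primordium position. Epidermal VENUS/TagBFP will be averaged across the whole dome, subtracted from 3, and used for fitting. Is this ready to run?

Most colleagues would worry that averaging different apices will smear the pattern, but we're aligning on both the centre and the primordia.

My concern is that every change in a ratio will be handed to the model as biology. If the two measurements drift apart for some other reason, the fit will explain that drift just as earnestly. I remember that the inhibitor CHIR99021 can reduce the amount of its target kinase, for unknown reasons, so that the phosphorylated fraction climbs without any gain in phosphorylated protein.

We are trusting TagBFP as those blots trust total kinase. Because we subtract the ratio from a constant, any spurious trough becomes a peak, and the model could invent transport towards it.

The location of the trough is something I have to know rather than deduce. This reporter's ratio falls at the meristem centre with no degron present, for reasons still unclear, so our map could overstate stem-cell signalling. The plan isn't ready. I'll add a matched nondegradable line, imaged identically, divide each control meristem by its peripheral median, and average matching positions to get B(x). We'll map signalling as 3 − R/B(x), where R is the sensor ratio, checking that 3 exceeds every value. As this correction is unvalidated, I'll supply the baseline with the map.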